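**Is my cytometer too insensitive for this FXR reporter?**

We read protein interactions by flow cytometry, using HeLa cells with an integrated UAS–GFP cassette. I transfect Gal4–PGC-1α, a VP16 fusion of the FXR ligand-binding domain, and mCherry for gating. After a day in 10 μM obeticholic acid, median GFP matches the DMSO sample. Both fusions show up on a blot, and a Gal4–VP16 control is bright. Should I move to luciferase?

**Best answer:** Try cotransfecting unfused RXRα before you change detectors. Your bright control shows that the reporter works, but it says nothing about whether FXR can recruit anything. Even with Gal4 anchoring the complex to DNA, FXR in HeLa can show no PGC-1α response to a potent agonist until extra RXR is supplied. Luciferase would depend on that same interaction. Overexpressed FXR may simply outnumber the native RXR, though that explanation is unproven.

Set up a series containing no RXR plasmid and several amounts around the mass of your FXR plasmid, topping up with empty vector. The next day, give each mix DMSO, obeticholic acid or the weaker chenodeoxycholic acid. After another 24 hours, use the same mCherry gate throughout and divide treated GFP by DMSO GFP for that mix. Watch whether RXR moves the DMSO value itself.

Keep the smallest amount that gives a repeatable shift, and confirm that the shift disappears when empty VP16 replaces FXR. The evidence is narrow and comes from luciferase assays, so the series is your check that it carries over.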